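Seeing fitted isotope effects change with the labelling of the water, you might conclude that microbes had changed their chemistry. But true isotope effects don't depend on the label. The estimates probably absorb oxygen exchange missing from the model. An unmodelled process can masquerade as change in a modelled one.

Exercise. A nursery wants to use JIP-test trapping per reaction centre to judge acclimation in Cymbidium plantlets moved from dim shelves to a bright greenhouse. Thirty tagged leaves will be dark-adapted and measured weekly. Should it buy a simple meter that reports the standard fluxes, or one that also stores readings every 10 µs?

Solution. The index treats as constant something that may change during monitoring, so that change would leak into the score. Here the overlooked exchange is excitation moving between photosystems, which the JIP-test sets to zero. Such connectivity probably depresses calculated trapping, and sparse evidence suggests that it falls in brighter growth light. Trapping could seem to climb while actually steady or falling.

Choose the second meter. Take fluorescence at 50, 100 and 300 µs, 2 ms (FJ) and the peak (Fm). Calculate VJ = (FJ−F50)/(Fm−F50), W = (F100−F50)/(FJ−F50) and WE = 1−[(FJ−F300)/(FJ−F50)]^(1/5), then the curvature C = (WE−W)/[VJ×W×(1−WE)]. Multiply trapping by 1 + C, recalculated for every trace, and test the weekly trend in both versions.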